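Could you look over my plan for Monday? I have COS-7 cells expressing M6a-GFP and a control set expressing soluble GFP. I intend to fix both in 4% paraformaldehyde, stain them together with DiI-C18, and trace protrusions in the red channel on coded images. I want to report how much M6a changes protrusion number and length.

Change the tracing channel first. M6a induces tubules only 100–200 nm wide, which DiI can fill poorly. You would lose counts and length mainly in the M6a group, shrinking the effect despite identical staining.

1. Trace M6a-GFP itself. Replace soluble GFP, which barely shows structures with so little cytoplasm, with a GFP-tagged membrane protein that reaches the surface without inducing tubules.
2. Image both groups in the GFP channel live and after fixation. Paraformaldehyde can shorten protrusions or remove about half, although the loss for M6a is unknown. If counts or lengths fall, collect your data live with fast, gentle imaging.
3. Count protrusions above a preset length, such as 5 µm, in about 30 cells per construct. Keep the lengths, and score detached fragments separately.

If you need a shared stain, use red-tagged constructs with NBD-C6-sphingomyelin, which reaches the tips better. The dye evidence is qualitative and limited to one protein, so trace some cells independently in both channels. Accept a stain only if its counts and lengths match the tag's within your repeat-tracing error.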